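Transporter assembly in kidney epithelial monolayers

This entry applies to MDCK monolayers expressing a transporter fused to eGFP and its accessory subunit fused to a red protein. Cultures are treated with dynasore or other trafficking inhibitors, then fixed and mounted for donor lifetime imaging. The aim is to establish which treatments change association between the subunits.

A measured lifetime averages all the light collected, including any from a drug. Dynasore's broad emission can withstand fixation, permeabilisation, borohydride and rinsing and pervade the mountant. It can shift eGFP readings from about 2 ns to about 0.7, resembling strong FRET.

1. First mount cell-free, untransfected and donor-only samples with compound or vehicle. Experience across protocols is sparse, so test yours.
2. Inspect unprocessed green and red images, because masking hides diffuse fluorescence.
3. Calculate f as drug-added counts in untransfected cells over total counts in expressing cells. The lifetime error is about f(τcell − τdrug).
4. Replace the compound unless this error is much smaller than the expected change. Treatment-matched references cannot reliably remove it, because f changes with expression and quenching.
5. Calculate E = 1 − τDA/τD from lifetimes with and without acceptor in the same plate row, since baselines differ between rows.
6. Check acceptor anisotropy using polarised donor excitation. Transfer depolarises the emission, so higher anisotropy with a shorter lifetime flags a likely artefact.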